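A mouse begins to run, and its cortex, viewed through cleared skull, quickly brightens. This looks like a calcium response, but it can happen with a fluorescent protein that cannot sense calcium. Blood absorbs the light, and constricting vessels are possibly responsible.

In a gel of silk and tissue matrix, crosslinking should raise fluorescence. Yet the added enzyme and peroxide reduce the matrix's own glow, possibly by oxidising it, so the reaction reads low. Both measurements contain a changing contribution from something other than the target.

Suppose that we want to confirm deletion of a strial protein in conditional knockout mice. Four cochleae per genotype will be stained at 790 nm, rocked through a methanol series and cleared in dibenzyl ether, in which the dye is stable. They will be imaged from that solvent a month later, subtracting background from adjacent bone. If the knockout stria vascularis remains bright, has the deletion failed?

Notice that the tissue undergoes a long treatment and its background is measured elsewhere, so any local change in its own light will be read as target.

| Part | Cortex | Gel | Cochlea |
|---|---|---|---|
| Target | Calcium | Crosslinks | Protein |
| Other contributor | Blood | Matrix | Stria |
| Occasion of change | Running | Reagents | Storage |
| Error | False activation | Low reading | False labelling |

The last entry has to be learned, because backgrounds can move either way. After one to two weeks in dibenzyl ether, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which can exceed true staining. Its cause is unknown. Subtracting bone leaves it in place, so a successful knockout could be discarded as a failure.

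Dye stability therefore does not set the storage limit. Start dehydration about three days before each session and image within a week. If cleared samples must wait, clear in ethyl cinnamate instead, first checking that wild-type staining shows through the remaining pigment. Give controls without primary antibody the same schedule, and replace rocking with occasional inversion to protect the organ of Corti.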